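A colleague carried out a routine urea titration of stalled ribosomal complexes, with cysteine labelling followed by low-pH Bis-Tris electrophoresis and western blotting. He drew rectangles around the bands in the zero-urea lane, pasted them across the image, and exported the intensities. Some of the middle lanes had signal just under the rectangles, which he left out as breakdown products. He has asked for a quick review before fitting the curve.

The discarded signal may be intact peptidyl-tRNA. Moderate urea pretreatment can send this species farther down such gels, SDS notwithstanding, so lower bands do not establish breakdown or unfolding. He should rerun the titration unlabelled, with an RNase A digest of each incubated sample beside it. If removing the tRNA brings every lane to the same free-chain height, he should redraw his rectangles lane by lane and include that signal. If not, he should examine digestion, proteolysis and gel quality. This control matters because the effect is documented in only one protein system.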